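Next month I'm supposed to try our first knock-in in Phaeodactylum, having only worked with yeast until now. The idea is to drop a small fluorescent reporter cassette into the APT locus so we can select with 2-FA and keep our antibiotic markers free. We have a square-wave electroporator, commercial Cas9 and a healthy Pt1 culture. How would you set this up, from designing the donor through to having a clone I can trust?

I would co-deliver an APT Cas9 RNP with a linear donor and plan to screen widely. Unlike yeast, Phaeodactylum is diploid and favours end joining, so 2-FA selects APT loss and many survivors will lack a correct insertion.

1. Choose a published APT guide matching both Pt1 alleles.
2. Flank an fcpB promoter, Venus and fcpA terminator with 500 to 1,000 bp arms, disrupting the guide site. PCR amplify and desalt the donor.
3. Wash about 200 million exponential cells thoroughly in cold 375 mM sorbitol. Resuspend in 100 µL with 8 µg of preassembled Cas9 RNP and 2 to 4 µg of donor, without carrier DNA.
4. Optimise with RNP alone first. In a 2 mm cuvette, try around 300 V with several 5 ms pulses, bracketing the voltage.
5. Recover for three days, then plate on half-salinity L1 agar with 10 µM 2-FA and 5 µg/mL adenine, alongside RNP-only and mock controls. Adenine helps more APT knockouts form colonies without spoiling selection, but keep it out of wild-type cultures, which it inhibits. Allow three to four weeks.
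6. Screen 50 to 100 colonies by fluorescence, using a bandpass filter to exclude chlorophyll, and PCR across both junctions with one primer outside each arm.
7. Restreak positives, sequence both alleles with long reads, and check copy number by qPCR for extra insertions.

An insertion on one allele and a frameshift on the other is fine. Keep two or three independent clones. If electroporation yields nothing, borrow a gene gun.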